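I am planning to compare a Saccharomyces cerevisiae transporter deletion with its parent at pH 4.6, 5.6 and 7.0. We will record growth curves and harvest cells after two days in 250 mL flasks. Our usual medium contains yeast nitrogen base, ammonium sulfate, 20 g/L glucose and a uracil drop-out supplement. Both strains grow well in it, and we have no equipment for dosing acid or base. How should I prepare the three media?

The most important change is to split the nitrogen between ammonium and urea. With ammonium alone, unbuffered cultures sink to roughly pH 3.5. Strong buffer is a poor answer, because at pH 7 even about 35 mM citrate-phosphate causes a long lag, which you could mistake for an effect of pH. Switching wholly to urea can slow growth considerably and sends pH upward. Mixing the two offsets most of the drift while keeping growth normal.

1. For each liter, dissolve 2.5 g ammonium sulfate, 2.5 g urea, 20 g glucose, your drop-out supplement and 1.7 g yeast nitrogen base without amino acids or ammonium sulfate.
2. Add 1 M stocks of Na₂HPO₄ and citric acid, respectively, at 9.4 and 5.3 mL per liter for pH 4.6, 11.6 and 4.2 mL for pH 5.6, and 16.5 and 1.8 mL for pH 7.0. The acidic cultures would tolerate five times as much, but keep this one-tenth strength throughout so that buffer strength does not confound your comparison.
3. Measure the pH of each complete medium and correct it with either stock.
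4. Sterilize by filtration, because autoclaving breaks down urea.
5. Pilot both strains in your own flasks beside your usual unbuffered medium. Compare lag, growth rate and final density, and read supernatant pH at inoculation, midway and at harvest.

Over two days, allow for a drop of a few tenths of a unit, reaching about half a unit near neutrality. If the lag grows, use less buffer. If the neutral culture drops too far, try a slightly higher starting pH or a larger urea share before adding buffer, although neither adjustment has been tested.

The recipe has been checked in very few strains, so do not skip the pilot, and repeat it with new stocks. Citrate also binds metals, which deserves a check if your transporter carries them.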